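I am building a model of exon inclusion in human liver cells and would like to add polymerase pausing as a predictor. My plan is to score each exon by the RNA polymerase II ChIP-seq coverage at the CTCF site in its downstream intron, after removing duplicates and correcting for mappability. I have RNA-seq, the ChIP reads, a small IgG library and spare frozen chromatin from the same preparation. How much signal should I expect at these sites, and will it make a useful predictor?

Expect an average rise of two- to threefold, but do not call it pausing. In human cells these sites are already over-represented in input chromatin, for reasons that are not established. The rise survives both of your corrections, and a small IgG library can look flat despite it. Your model could therefore learn chromatin representation under the name of polymerase speed. Check the predictor before fitting anything.

1. Make an input library from the spare chromatin, using the same protocol and a depth similar to the ChIP. Remove duplicates from both.

2. Pair every CTCF site with an unbound position in the same transcript, equally far from a splice site.

3. Plot ChIP and input separately around both sets. Then divide summed ChIP reads by summed input reads in each bin. This is the step that matters most, and you should expect it to remove the CTCF bump. The real peak at transcription start sites should remain.

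4. In each bin, apply Fisher's exact test to the four totals: ChIP and input at the CTCF sites, and ChIP and input at their partners.

5. Estimate the false-positive rate by shuffling the site and partner labels. Continue until the cumulative fraction of P-values below 0.01 changes by less than 0.001 for 10 consecutive iterations.

6. Inspect any remaining enrichment. Flat ChIP over dipping input suggests a false signal. Even a true excess of reads can arise during immunoprecipitation, so look for a coincident sense-strand GRO-seq peak before calling it pausing. That also checks for a weak signal that division might hide.

If input rises as much as ChIP, report no detectable enrichment beyond input, which still allows binding at a few loci. In that case, leave the proposed pausing score out of your splicing model.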